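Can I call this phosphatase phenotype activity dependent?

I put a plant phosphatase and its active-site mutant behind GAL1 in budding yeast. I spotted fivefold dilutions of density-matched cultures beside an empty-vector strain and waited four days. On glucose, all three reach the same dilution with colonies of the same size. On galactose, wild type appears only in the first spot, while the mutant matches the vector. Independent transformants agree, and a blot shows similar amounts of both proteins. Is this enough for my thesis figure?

**Best answer**

Most people would first compare the galactose rows and show glucose as the loading control, and that is right for your plates.

That reading gets into trouble with very potent enzymes. The trace made under glucose repression can already slow the wild-type strain, while full induction can make even a weakened mutant stop growth. The two then look alike on galactose, and the useful difference is on glucose.

Your wild type matches the vector on glucose, including in colony size, so any leak has no visible effect. Your induced mutant also grows normally, so galactose separates the constructs cleanly.

Go ahead and count how many dilution steps separate spots of similar growth in the wild-type and mutant rows on galactose. With fivefold dilutions, k steps means roughly a 5^k-fold difference. Show both plates with their vector rows, and include the blot, which rules out a missing mutant protein. You can write that the result supports a requirement for phosphatase activity in growth inhibition.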